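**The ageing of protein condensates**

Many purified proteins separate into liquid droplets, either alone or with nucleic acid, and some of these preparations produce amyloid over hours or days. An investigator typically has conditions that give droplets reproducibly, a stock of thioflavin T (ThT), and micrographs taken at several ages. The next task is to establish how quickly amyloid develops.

Measure ThT fluorescence from the entire sample, report its half-time, and verify fibrils by electron microscopy. Droplet appearance can mislead in both directions. Staining is present from the outset, which invites a premature call, while roundness and brightness can persist unchanged through fibril formation. Requiring brightening, even alongside other criteria, can therefore miss conversion altogether.

Follow sealed wells containing 10–20 µM ThT from mixing, at 15-minute intervals, with constant temperature and agitation (440 nm excitation, 485 nm emission). Subtract a blank containing dye and any nucleic acid. Normalise curves that rise clearly above control drift:

f(t) = (F(t) − F0)/(Fplateau − F0)

Here F0 is the signal of fresh condensates, and the half-time falls at f = 0.5. Replicate it across independent preparations. Accept conversion when the rise is sustained and negative staining shows unbranched fibrils that were initially absent. Seeding should bring the rise forward.

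Unchanging brightness is only sparsely documented, and some condensates may brighten. Imaging should nevertheless serve for timing only after validation against the bulk curve.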